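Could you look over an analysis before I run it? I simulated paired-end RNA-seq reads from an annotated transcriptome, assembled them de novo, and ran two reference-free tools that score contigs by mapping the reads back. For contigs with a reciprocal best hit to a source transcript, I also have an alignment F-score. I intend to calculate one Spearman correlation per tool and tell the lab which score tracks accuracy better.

Plan on two correlations per tool. When shared reads are assigned probabilistically, a contig lying inside a longer one can lose them all and score at the bottom despite a correct sequence. Your F-score ignores redundancy, so these contigs alone can decide which tool wins.

1. Plot each score against F, and flag any band of bottom scores reaching high accuracy.
2. Confirm that the accurate flagged contigs have almost no assigned reads and sit inside other contigs, because misassemblies also score badly.
3. Calculate both correlations on all matched contigs, averaging tied ranks.
4. Drop every contig flagged by either tool and recalculate both on the identical remaining rows.
5. Present the analyses together, with contig counts, correlations, and a paired bootstrap interval for each difference. Include each tool's flagging rule and number flagged.

Give the lab a winner only if the analyses agree. Otherwise, tell them that the ranking depends on the bottom-scored contigs. Always keep the full result in the report, since the filtered set was selected using the scores under test.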